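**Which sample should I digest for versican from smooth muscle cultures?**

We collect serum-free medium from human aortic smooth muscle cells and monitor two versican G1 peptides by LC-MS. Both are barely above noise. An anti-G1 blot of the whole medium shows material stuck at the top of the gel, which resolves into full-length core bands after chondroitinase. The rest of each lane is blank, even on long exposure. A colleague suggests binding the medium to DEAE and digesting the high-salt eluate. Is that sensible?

**Best answer**

It is, and you should go ahead.

The time to worry about G1 in a high-salt eluate is when much of the versican has been cleaved, as in aneurysm wall. The column holds versican tightly through its glycosaminoglycan chains. A released G1 fragment such as versikine has none, so it comes off early, and that loss can outweigh the benefit of removing background.

Your blot answers this concern. You probed the whole medium with an antibody that would reveal free G1, and everything it detected was full-length and carried chains. Your two peptides should therefore travel with the glycosaminoglycans.

Dialyse the medium into buffer with 150 mM NaCl at pH 7.5, load it and run a salt gradient. Locate the late peak with dimethylmethylene blue, looking around 650–900 mM, then desalt, deglycosylate and trypsinise it.

For equal peptide loads, your gain will be roughly the share of G1 recovered divided by the share of total protein recovered. Since you should keep most of the G1 and shed much of the other protein, that ratio works in your favour.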